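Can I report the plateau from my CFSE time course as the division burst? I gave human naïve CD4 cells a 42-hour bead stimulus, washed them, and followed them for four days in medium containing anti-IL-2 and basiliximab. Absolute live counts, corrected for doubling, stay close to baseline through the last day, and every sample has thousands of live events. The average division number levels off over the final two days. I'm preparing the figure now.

Your corrected counts stay near baseline, which means the starting population is still well represented at the plateau. Blocking IL-2 and CD25 often kills so many cells that late averages become unreliable. When that happens, supplying roughly 30 U/mL IL-2 with the antibodies preserves them without adding divisions. Your cultures show no such loss, so there is nothing to rescue.

Go ahead with your figure. Weight each generation i by its live count divided by 2^i, calculate the mean generation for each day, and report the maximum.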